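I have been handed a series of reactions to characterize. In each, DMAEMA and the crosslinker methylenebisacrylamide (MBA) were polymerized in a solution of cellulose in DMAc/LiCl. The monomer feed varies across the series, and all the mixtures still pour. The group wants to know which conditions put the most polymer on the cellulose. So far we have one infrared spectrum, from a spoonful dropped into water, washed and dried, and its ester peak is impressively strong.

What else could give that peak? With MBA present, PDMAEMA can form crosslinked particles of its own, even in a liquid that pours. Water would close the cellulose around them, and no extraction would dissolve them. They could inflate my reading tenfold or more and exaggerate the trend. Leaving out MBA would mean measuring a different reaction. At roughly 30 µm, though, the particles should spin down, provided I act before adding water.

I will check each mixture for cloudiness, examine a drop under dark field and set some aside untreated. Then I will bring 10 mL up to 50 mL with dry DMAc/LiCl (about 6.6 wt% LiCl), spin at about 1,450 × g for 10 minutes and save the pellet. The supernatant goes through a 10–16 µm sinter. If I still see particles, I will dilute more and spin longer. The lowest feeds may yield no pellet, and anything that sets solid cannot be handled this way.

Only the clear filtrate goes into my precipitation bath of about 500 mL deionized water. I will soak that solid for about five days, with fresh water every two days, and wash the pellet and untreated portion separately in the same way. After vacuum-drying all three to constant mass, I will record spectra and calculate R = I(1724)/I(897), ester over glycosidic band. My report will give the soluble fraction's R as a relative index, with microgel mass alongside.

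The pellet ought to absorb at 1724, 2769 and 2824 cm⁻¹. If it also shows 897 cm⁻¹, I have lost cellulose and my filtrate may be unrepresentative. The untreated portion will reveal our own bias, since no borrowed factor can.

Even then, fine gel or trapped chains could remain, so I cannot claim covalent bonding. A sensible but unvalidated blank is cellulose solution blended with separately polymerized DMAEMA/MBA and processed identically. Mass percentages would need calibration with known blends.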